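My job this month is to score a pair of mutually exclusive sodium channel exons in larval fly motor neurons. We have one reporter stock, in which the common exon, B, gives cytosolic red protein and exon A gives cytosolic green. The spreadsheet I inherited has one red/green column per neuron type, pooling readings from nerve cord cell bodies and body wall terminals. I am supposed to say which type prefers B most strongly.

I need to split those columns and compare types within each compartment. Diffusion does not guarantee a uniform ratio, and terminals may exaggerate B's lead. That expectation rests on one other gene, so I will check it here.

I also need a stock with the fluorophores traded. Multiplying its green/red by our stock's red/green and taking the square root gives each compartment's calibrated B:A reporter ratio. Then I will compute log2[(terminal B/A)/(soma B/A)] for both stocks. If the sign survives the trade, the shift tracks the exon, and if it reverses, it tracks color.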